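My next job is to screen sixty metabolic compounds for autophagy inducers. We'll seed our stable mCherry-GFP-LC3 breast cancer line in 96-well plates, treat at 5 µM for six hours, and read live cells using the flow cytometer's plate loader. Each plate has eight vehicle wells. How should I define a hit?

My instinct is to divide one colour by the other, but both belong to a molecule that the pathway destroys. Whatever loss they have in common would drop out. I remember this from mass spectrometry, where silencing the enzymes that make the lipid PIP2 can unaccountably lower its reference lipid too, so a real shortage looks normal.

Here GFP is quenched on reaching acid, and mCherry, my would-be reference, is then degraded. Six hours can be enough for nearly equal losses. The ratio could discard compounds driving complete flux while favouring those that merely increase delivery.

Other labs' results are inconsistent, so I'll first check both channels over a starvation time course. I'll also make an mCherry-GFP line lacking LC3 and give it every compound. For each channel, R will be the reporter's treated/vehicle intensity divided by that line's. I'll record 1 − R(GFP) as autolysosome formation and 1 − R(mCherry) as degradation, setting thresholds from vehicle variation in three independent runs. Candidates must pass on formation, and those also passing on degradation go first to LC3 blots with and without bafilomycin.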